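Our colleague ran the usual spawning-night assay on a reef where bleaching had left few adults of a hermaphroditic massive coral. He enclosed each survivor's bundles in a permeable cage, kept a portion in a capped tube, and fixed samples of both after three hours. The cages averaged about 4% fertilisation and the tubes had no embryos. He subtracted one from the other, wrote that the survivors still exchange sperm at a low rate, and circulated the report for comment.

The conclusion goes beyond the data. Unless this species is strongly self-incompatible, selfing is a leading explanation for so little fertilisation on a depleted reef. Parental sperm were certainly present, while the arrival of any others is unproven. Tubes without embryos do not settle the matter, especially as fixation at three hours would hide selfing that began later.

The report should read, "Outcrossed fertilisation was at most about 4%, and all embryos may have been selfed."

A stronger claim requires larval genotypes. Next season he should keep embryos alive, separating them by the four-cell stage and sampling them at around 36 hours. He should compare several hundred SNPs among larvae, mothers and neighbours, with mothers eligible as sires and allowance for errors and missing adults. He can then multiply cage fertilisation by the proportion sired by another colony. Finding none among n larvae caps that proportion near 3/n at 95% confidence, although few mothers make this optimistic.

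He should also add a six-hour sample, since how often selfing is delayed remains uncertain.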